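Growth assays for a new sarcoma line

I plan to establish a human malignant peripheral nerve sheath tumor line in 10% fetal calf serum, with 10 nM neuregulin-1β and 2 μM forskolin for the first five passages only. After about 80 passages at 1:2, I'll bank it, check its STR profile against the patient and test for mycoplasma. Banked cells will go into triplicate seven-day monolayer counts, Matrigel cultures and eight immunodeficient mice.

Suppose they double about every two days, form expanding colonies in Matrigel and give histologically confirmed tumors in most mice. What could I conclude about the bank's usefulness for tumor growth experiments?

The early supplements deserve a look, because neuregulin and forskolin also expand normal Schwann cells, while serum supports fibroblasts. Both would match the patient's STR profile. However, about 75 splits without supplements eliminate any carryover, and normal adult cells are very unlikely to last 80 doublings and then form tumors.

Matrigel supplies growth factors and laminin as well as a scaffold, so it could flatter colony growth, or engraftment if you co-inject it. To mislead you, it would have to account for the malignant behavior itself, which is implausible given sustained growth on plastic and histologically confirmed tumors.

Prolonged exposure to serum, plastic and repeated trypsinization also selects for culture-adapted clones. That can reduce resemblance to the original tumor, but you are testing the banked cells after this selection, so the results describe the material you will actually use.

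Provided the STR profile matches and the mycoplasma test is negative, you could conclude that the bank is a patient-derived, proliferative, tumorigenic line suitable for monolayer, three-dimensional and xenograft growth experiments. Work within a limited number of passages from the bank, keep the same mouse strain and inoculation conditions, and use the observed take rate and latency to plan later experiments.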